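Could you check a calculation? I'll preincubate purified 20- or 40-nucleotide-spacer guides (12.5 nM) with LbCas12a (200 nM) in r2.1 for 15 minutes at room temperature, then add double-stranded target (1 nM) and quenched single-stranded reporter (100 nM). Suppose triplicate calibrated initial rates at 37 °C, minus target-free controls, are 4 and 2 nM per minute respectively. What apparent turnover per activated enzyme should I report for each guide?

The denominator is set by the limiting component. Cas12a at 200 nM and guide at 12.5 nM can form at most 12.5 nM of complex, but only target-bound complex cleaves reporter. Each target activates one enzyme, so 1 nM target gives at most 1 nM activated enzyme, taking all concentrations as final.

One concern is that the longer guide might assemble less completely, making a shortage of enzyme look like slower catalysis. To limit activation by amount, however, assembly would have to fall below about 8% of the guide, and explaining a halved rate would require roughly 4%. Cas12a binds the repeat hairpin, which both guides share, with roughly nanomolar or tighter affinity. With a sixteenfold protein excess and 15 minutes of preincubation, so severe a failure is unlikely. Even half-complete assembly would leave about six complexes per target. Slower target engagement could also lower an early rate, but it would show as an upward-curving lag, and linear traces would argue against it.

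Reporter supply matters mainly for naming the result. At 100 nM, the reporter is probably below its Michaelis constant, so the quotient is a turnover at that concentration and should not be called kcat. The faster reaction consumes only 4% of the reporter per minute, so depletion is minor over the first two or three minutes.

Dividing each corrected rate by 1 nM gives the values to report: 4 per minute (0.067 per second) for the 20-nucleotide spacer and 2 per minute (0.033 per second) for the 40-nucleotide spacer. These should be described as apparent turnovers at 100 nM reporter and 37 °C in r2.1, assuming one activated enzyme per target molecule.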